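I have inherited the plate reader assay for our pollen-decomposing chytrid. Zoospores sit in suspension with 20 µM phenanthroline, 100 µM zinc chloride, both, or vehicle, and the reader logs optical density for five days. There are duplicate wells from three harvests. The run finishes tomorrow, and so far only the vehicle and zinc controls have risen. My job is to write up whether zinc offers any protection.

What would a living but stalled spore contribute to turbidity? It would contribute about as little as a corpse. Those flat traces could therefore conceal very different survival, and fitting growth rates will not reveal it. I need to see what happens once the chelator is gone.

Tomorrow I will take the scheduled reading, spin the plate gently, and replace the supernatant with plain broth. Every well gets the same treatment, especially the phenanthroline-only wells, since they might rebound unaided. I will check that I have kept the cells, then read again four days later.

For each endpoint, I want the blank-corrected density with both compounds minus that with phenanthroline alone, compared within harvests. A gap that opens only after the exchange would mean zinc preserved the ability to resume growth. I should look for sporangia under the microscope, because precipitate scatters light too.

If both groups rebound equally, I will raise the chelator dose next time. If both stay flat, I will lower it. Delayed protection is not established for this species, so either could happen.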